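Cones of actin travel along bundles of fruit fly sperm, normally wrapping each sperm in its own membrane. In a mutant, the cones can make the journey and leave the wrapping undone, a failure that electron microscopy reveals.

Similarly, gut bacteria return to normal numbers in antibiotic-treated mice even without a faecal transplant, so abundance cannot show that a donor's community has taken hold. Both readouts overstate success because they can be achieved without the intended result. We ask users to bear this in mind with requests like the following.

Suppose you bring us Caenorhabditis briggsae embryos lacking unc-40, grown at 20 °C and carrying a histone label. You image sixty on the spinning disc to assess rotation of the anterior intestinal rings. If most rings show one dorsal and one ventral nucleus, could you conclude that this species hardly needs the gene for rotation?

The nuclei, like the cones or the bacterial total, could look right with the real job unfinished. In C. elegans they can lie dorsal and ventral within cells that remain left and right, making almost complete failure seem mild. We would suspect this in C. briggsae too, so your species difference could be imaginary.

To settle it, label intestinal and surrounding membranes in different colours, and establish the rotation window in wild type. In transverse reslices, require both cell boundaries to have left the dorsal and ventral midlines in the same rotational direction. Book time-lapse sessions starting before rotation, since recognising a backward turn requires knowing which cell began on the right.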